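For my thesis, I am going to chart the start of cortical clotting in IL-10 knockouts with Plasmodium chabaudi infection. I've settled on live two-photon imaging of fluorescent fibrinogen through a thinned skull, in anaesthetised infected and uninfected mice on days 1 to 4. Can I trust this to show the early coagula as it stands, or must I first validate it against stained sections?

Yes, you can trust it for the superficial cortex. In your model it shows transient, flowing coagula on day 3, and none in uninfected animals. Perfused sections are weak and inconclusive then, so demanding their agreement could push your date too late. Immersion-fixed sections are no benchmark either, as their ability to catch these coagula has yet to be demonstrated.

Keep days 1 and 2, because the process is under way by day 3. Put 100 µL of 1.5 mg/mL Alexa 488 fibrinogen into a vein 48 hours ahead, and repeat at 24 hours. Add intraperitoneal 2% Evans blue at 4 mL/kg to show plasma, and stay off heparin as a precaution. Acquire stacks at 4–6 positions and run time series for 15–45 minutes. Look for bright objects against the dim flow, and note any dark occlusions.

Your stacks will span 50–200 µm, leaving deeper vessels unseen. Go ahead as planned, and chart the earliest excess over controls as the onset of clotting in superficial cortex.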